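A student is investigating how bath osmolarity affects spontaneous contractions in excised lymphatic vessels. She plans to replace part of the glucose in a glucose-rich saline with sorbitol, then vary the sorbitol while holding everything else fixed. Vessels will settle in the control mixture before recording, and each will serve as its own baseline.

**Will her design isolate osmolarity?**

It will not, because sorbitol dose changes too. In rat diaphragm, substituting 16.5–33 mM sorbitol for glucose lowers frequency by roughly a fifth to a half at constant osmolarity. Normalizing cannot remove this.

**What should she check first?**

High glucose can itself suppress contractions, so she should compare hers with about 5 mM and choose a non-suppressive level.

**How should she proceed?**

She should equilibrate in that glucose-only solution, then use mannitol, validated against glucose-only controls. For rat diaphragm, she should retain 16.5 mM glucose and limit total mannitol exposure to about 20 minutes.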